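A marker that can move between owners is poor proof of identity. I've been reading about natural killer cells cultured with activated T cells. On contact they pick up CD3, the protein used to recognize T cells, so routine sorting rules throw them out as the wrong type. The stain is accurate, but the protein has moved.

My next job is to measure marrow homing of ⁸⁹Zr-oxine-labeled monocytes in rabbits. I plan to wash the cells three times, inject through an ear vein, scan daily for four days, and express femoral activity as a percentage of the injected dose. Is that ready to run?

My monocytes are the donors here, zirconium is the transferable marker, and bone is the new owner. No contact is needed, since metal from dying cells travels in blood, and washing beforehand can't prevent that. This inflates apparent homing in mice, and I suspect it will in rabbits.

So I need a pilot first. Controls alone would leave the false signal in my images, while deferoxamine clears most of it in mice, apparently without unloading live cells. Their regimen is 50 mg/kg intramuscularly, 30 minutes before the cells and three times daily throughout imaging. I'll agree a rabbit dose with our vet, check monocyte label retention in the drug, and see whether treatment lowers late femoral activity.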